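A test that requires a strong signal will miss true cases that produce little. When single mammary cells grow in gel, progenitors making small clones leave apparently empty wells. Counting visible organoids therefore confuses low output with absence, while replating every well exposes the hidden progenitors.

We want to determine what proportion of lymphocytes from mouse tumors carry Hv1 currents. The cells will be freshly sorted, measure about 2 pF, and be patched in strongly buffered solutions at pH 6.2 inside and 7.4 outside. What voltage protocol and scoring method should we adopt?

The conventional choice would carry a similar risk.

| Organoids | Lymphocytes |
|---|---|
| Visible structure | Large current with Nernstian reversal |
| Small clone | Small current obscured by leak |
| Progenitors undercounted | Positive cells possibly undercounted |
| Replating | Independent pH and blocker tests |

Monocytic suppressor cells from such tumors often give under 100 pA, too little for trustworthy tails, and seem intolerant of repeated long steps. Suspect this in lymphocytes too, and check.

Use potassium-free solutions with impermeant ions, since lymphocyte potassium currents also respond to acid and ClGBI, and start with two-second ramps from −60 to +150 mV. Fit each sweep's leak from −60 to −30 mV, confirming linearity, then subtract it and read near +145 mV. Test every stable cell, however unpromising, for reversible suppression by acidic bath and then inhibition by 200 µM ClGBI. Responses in cells with unusable tails would confirm that conventional scoring undercounts them.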